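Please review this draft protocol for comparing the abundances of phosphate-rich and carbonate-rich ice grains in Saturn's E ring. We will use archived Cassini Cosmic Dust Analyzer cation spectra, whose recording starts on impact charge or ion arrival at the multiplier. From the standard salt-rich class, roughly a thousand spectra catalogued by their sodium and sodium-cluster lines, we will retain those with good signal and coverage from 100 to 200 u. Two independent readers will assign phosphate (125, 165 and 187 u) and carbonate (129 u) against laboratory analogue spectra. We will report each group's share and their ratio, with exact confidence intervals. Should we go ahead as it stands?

I am counting spectra that were recorded, catalogued as salt-rich and found to contain particular peaks. That gives a ratio of grains only if both compositions pass those steps about equally often.

Could something else produce the peaks? Mass resolution is modest, so 125 and 129 u could blur in poor spectra, but the signal cut, the additional phosphate lines at 165 and 187 u, and two readers using analogues make widespread misassignment unlikely. Phosphate grains may be few, but exact intervals will express that counting uncertainty.

What else would make a composition appear absent? The recording can start in two ways. If impact charge triggers it, the sodium line and subsequent clusters are captured. If that charge is insufficient, recording waits for a strong ion signal at the multiplier. In a salty grain that will probably be sodium itself, so the sodium line is clipped or lost and the remaining peaks are shifted relative to the start. Such a spectrum could contain perfectly good phosphate or carbonate peaks yet never enter a class recognized by its sodium and cluster lines.

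That loss would cancel in the ratio if it were independent of composition. I cannot assume so, because salt chemistry affects ion yield and cluster pattern, and the two groups may differ in size. Requiring coverage from 100 to 200 u does not help, since that filter acts after cataloguing, and confidence intervals do not account for missing spectra. I do not know how many were missed, but if phosphate grains number around ten, another ten would double their count.

I would not go ahead as it stands, because the catalogue risks biasing the very ratio being measured. I would first search the same observing periods for ion-triggered spectra outside the standard class, recalibrate them with sodium as the assumed trigger, and give them to the same readers, then report the shares and ratio both pooled and by trigger mode.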